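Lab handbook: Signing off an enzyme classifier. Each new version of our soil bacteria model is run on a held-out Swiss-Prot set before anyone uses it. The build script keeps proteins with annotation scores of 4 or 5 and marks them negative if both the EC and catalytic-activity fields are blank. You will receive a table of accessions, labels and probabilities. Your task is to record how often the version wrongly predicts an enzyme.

Blank enzyme fields do not establish that a protein is noncatalytic, even in a thorough entry. A raw error count can therefore penalize correct predictions.

1. Download current names, families, EC numbers, reactions, Gene Ontology terms, qualifiers and cautions for all negatives, because evidence of catalysis is scattered.
2. Remove the probability column so that it cannot sway you.
3. Mark inhibitors, pseudoenzymes and noncatalytic subunits first, since their names can resemble those of enzymes.
4. Grade entries as enzyme (explicit catalytic annotation), likely enzyme (indirect evidence), nonenzyme (an established noncatalytic role and no sign of catalysis) or uncertain. This matters most, because a sizable minority may fail to qualify as nonenzymes.
5. Read examples from every grade, since rules misfire and no assay backs them.
6. Restore the predictions and list each grade's count, mean probability and positive-call rate. Elevated rates in the enzyme grades suggest label errors, whereas calls on nonenzymes are probably the model's.
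7. Record the overall rate, the nonenzyme rate and the combined nonenzyme and uncertain rate, because supported nonenzymes alone may be an easy test.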